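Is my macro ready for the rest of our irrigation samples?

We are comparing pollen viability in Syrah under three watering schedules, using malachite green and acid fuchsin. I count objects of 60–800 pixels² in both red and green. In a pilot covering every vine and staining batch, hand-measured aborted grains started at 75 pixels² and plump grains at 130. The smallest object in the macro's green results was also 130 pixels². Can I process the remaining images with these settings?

Go ahead with the settings you have. A common lower limit causes trouble when viable pollen bears small fuchsin-stained droplets, thought to be cytoplasm forced out during staining. This happens in some cultivars, and because the droplets are detected in green alone, they push the percentage up. The remedy in that case is to move the green limit to just below the smallest viable grain while leaving red low.

Your pilot answers that concern. The macro would have accepted green objects down to 60 pixels², yet it found nothing smaller than a plump grain in any vine or batch. Moving that limit to 100 or 120 would remove nothing. Meanwhile, 60 is comfortably below your aborted grains, so they remain in the total.

The ordinary workflow therefore applies.

1. Use images taken at the pilot's magnification and resolution, since pixel areas depend on both.
2. Separate each image into its color channels, and give red and green their own intensity thresholds.
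3. Clean both masks by dilating, filling holes and eroding, then divide touching grains with a watershed.
4. Count at 60–800 pixels² in each, with a broad circularity range such as 0.40–1.00.
5. Accumulate approximately 1,000 grains for each sample, preferably from frames containing about 30–280.
6. Total each channel across those frames. Percent viability is 100 × the green total / the red total.
7. As routine quality control, lay the outlines over some originals from each watering schedule and score those frames yourself. Green outlines should enclose whole grains that red also found.

Compare the schedules using whatever unit was independently irrigated, whether vine or plot, as the replicate. Keep the stain as your criterion for viability even though the two grain classes differ in size, because size by itself is an unreliable guide. If you also want to know whether the pollen grows tubes, that takes a separate germination assay.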